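You edit a bacterial phage-defence operon, protection vanishes, and you conclude that you've hit a vital residue. But the edit may be harmless. In an ordinary cloning host, the plasmid can come back damaged elsewhere, possibly because intact copies hurt the cell. Separate clones agree, as they can whenever the same pressure sifts them all.

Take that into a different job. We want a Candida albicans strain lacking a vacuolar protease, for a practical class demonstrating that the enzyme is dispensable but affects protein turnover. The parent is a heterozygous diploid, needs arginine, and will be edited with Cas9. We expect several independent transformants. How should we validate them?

The missing protease corresponds to the troublesome operon, and transformant recovery does the sifting. What could come through unnoticed? Here you need a fact about Candida: independent nulls can all be newly homozygous over most of a chromosome, possibly because that lets them live. PCR would approve them, and the class could be wrong about both dispensability and turnover. A cloner can switch hosts, but our claim concerns this parent.

So sequence its genome beside every null, single-allele deletions and other Cas9 edits. Wherever the parent has two alleles, plot the fraction of reads carrying one. Long runs at zero or one reveal lost heterozygosity. If they're confined to nulls, especially with the same haplotype kept around the gene, suspect selection. Choose nulls with parental heterozygosity and no other suspect changes. If there are none, test function with matched add-backs, and test essentiality by shutting off a covering copy in a verified heterozygous strain.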